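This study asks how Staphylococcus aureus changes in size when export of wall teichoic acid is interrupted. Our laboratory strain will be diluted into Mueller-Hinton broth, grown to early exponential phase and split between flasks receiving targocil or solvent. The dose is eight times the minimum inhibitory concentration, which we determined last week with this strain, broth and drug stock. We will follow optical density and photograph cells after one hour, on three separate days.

Dosing will follow the measured minimum inhibitory concentration. That number becomes an unreliable guide when it is carried into different conditions, particularly serum in which the cells have stopped dividing. Teichoic acid can keep accumulating there despite a large excess of targocil, and growth gives no sign of whether the drug is working. Such experiments need inhibitors of different steps and direct measurement of the polymer.

Our cells will be multiplying in the medium used to establish the dose. The potency measurement therefore applies, and slowed growth relative to the solvent flask will show that the drug is active. No additional inhibitor comparison is planned.

We will plot the optical density curves, code the images so that the analyst cannot see the treatment, and measure cell diameters using the same settings throughout. Each flask will contribute one mean diameter. We will calculate the treated minus solvent difference for each day and report its mean and confidence interval across days as the effect of targocil on cell size in growing broth cultures.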